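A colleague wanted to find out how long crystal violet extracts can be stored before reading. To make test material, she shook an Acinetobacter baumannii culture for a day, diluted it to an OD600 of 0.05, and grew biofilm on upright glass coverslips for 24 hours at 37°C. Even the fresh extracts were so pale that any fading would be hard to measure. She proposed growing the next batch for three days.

Before adding days, she should take the starter off the shaker. In this species, a starter grown still gives much more biofilm on glass at 24 hours. Dilution to a fixed OD sets the cell density, but the effects of earlier growth carry over. She should leave a fresh colony in broth at 37°C for about 24 hours, mix only at harvest, and dilute straight to 0.05. The size of the gain is uncertain, so she should check it with three independent starters grown each way, matched for age and diluted to the same OD.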